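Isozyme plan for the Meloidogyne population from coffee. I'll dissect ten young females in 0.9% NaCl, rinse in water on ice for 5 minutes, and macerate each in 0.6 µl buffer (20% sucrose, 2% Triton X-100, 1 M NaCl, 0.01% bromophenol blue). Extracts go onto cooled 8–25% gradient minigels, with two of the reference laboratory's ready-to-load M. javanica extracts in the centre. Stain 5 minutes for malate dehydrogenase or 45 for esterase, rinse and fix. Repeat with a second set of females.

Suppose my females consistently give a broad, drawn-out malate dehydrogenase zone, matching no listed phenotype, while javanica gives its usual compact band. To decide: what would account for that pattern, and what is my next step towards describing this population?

The likeliest cause is the 1 M NaCl in my maceration buffer. The next step is to repeat with salt-free buffer, and the broad zone should not be recorded as a new phenotype in the meantime.

Native electrophoresis needs a sample of low conductivity to concentrate proteins into a thin starting zone. At 1 M, the salt is far above the ionic strength of the gel buffer. The local field drops, proteins enter slowly and unevenly, and bands trail and shift. The volume is tiny, but so is the lane, and the extract is loaded essentially undiluted. The water rinse removes the dissecting saline, only for the buffer to add back over six times that concentration.

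Could the compact javanica band rule out an artefact? It shows that the gel, cooling and stain worked. However, those extracts arrived ready to load and never met my buffer or my maceration, so they say nothing about the step in question. Agreement between two sets of females doesn't help either, since both received the same salt.

I'll make fresh buffer with 20% sucrose, 2% Triton X-100 and 0.01% bromophenol blue, then run females from the coffee population in old and new buffer on one gel. I'll also mix reference javanica extract with each buffer or, better, macerate live javanica females in each. If javanica smears with salt and my females sharpen without it, the buffer is responsible. If my females remain broad without salt while javanica prepared alongside them is compact, the pattern may be real, perhaps several closely spaced bands, and merits a longer separation.

Esterase needs repeating too, because it shared the buffer and is the more informative enzyme for species identification. I'll score both from the clean gels as mobilities relative to javanica, then combine them with perineal patterns, juvenile and male morphology, and sequence data for the description.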